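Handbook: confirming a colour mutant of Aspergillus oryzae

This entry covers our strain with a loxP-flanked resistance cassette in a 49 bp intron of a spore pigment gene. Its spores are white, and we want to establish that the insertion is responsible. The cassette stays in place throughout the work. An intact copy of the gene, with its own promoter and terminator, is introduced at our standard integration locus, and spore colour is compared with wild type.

Intron placement becomes a concern when Cre excision must revive the interrupted gene. The remaining loxP can impair function in a short intron even if splice signals are untouched, making a site just upstream of the start codon preferable. Findings on this are few and differ among labs, so anyone using excision should check recovery directly. Here colour comes from a separate, intact copy, and ordinary complementation is appropriate.

1. Purify the mutant from single spores and confirm the insertion by PCR, because residual wild-type nuclei could supply pigment.
2. Introduce the intact gene using a second marker. Transform with empty vector in parallel to show that the procedure alone does not restore colour.
3. Verify the added copy and the original insertion in several transformants, so that rescue can be assigned to the new DNA.
4. Grow these with wild type and the empty-vector control from equal inocula, since colony age affects colour.
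5. Accept restored colour that depends on the intact copy as evidence that disrupting this gene caused the white spores.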